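A process believed to be shut off may continue strongly enough to shape a result. In reaching experiments with a rotated cursor, volunteers are occasionally told to stop compensating deliberately, so that unconscious adaptation can be measured alone. Some deliberate correction probably continues, and its contribution is then assigned to unconscious learning.

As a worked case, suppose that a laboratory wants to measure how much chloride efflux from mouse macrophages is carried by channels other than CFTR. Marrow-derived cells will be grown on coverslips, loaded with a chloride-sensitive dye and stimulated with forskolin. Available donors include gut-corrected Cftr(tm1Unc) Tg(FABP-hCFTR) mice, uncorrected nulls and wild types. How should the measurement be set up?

This design also measures one component by supposedly eliminating another, so any remainder is booked to the wrong account. The resemblance is one of logic only. In gut-corrected mice, the intestinal promoter corresponds to the verbal instruction, and human CFTR to the continued aiming. If that protein conducts chloride in macrophages, which is untested, the other channels' share will be overstated.

Macrophages of this strain do express the human transgene, so normal efflux would not establish independence from CFTR. Use the uncorrected nulls and their wild-type littermates. From each culture, reserve cells for two RT-PCR assays on DNase-treated RNA, one covering the disrupted mouse region and one detecting human CFTR, with positive controls for both. Attribute the efflux to other channels only after these assays, and an antibody recognising both species, show that CFTR is absent.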